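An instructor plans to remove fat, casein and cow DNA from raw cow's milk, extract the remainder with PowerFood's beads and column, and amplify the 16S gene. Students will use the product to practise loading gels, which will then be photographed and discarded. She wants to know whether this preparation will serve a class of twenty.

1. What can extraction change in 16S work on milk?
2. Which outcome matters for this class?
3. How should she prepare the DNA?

1. Lysis can change a community profile without changing amplicon yield. In depleted raw milk, beating alone gives smaller Staphylococcus and Streptococcus shares and lower Shannon diversity than enzymes, heat and shorter beating combined. Labs' results differ, so anyone measuring proportions should check with and without enzymes.

2. Only the amount of amplicon matters, because nothing will be sequenced. PowerFood gives similar amounts either way.

3. She should use the beads and column as planned, without adding enzymes.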